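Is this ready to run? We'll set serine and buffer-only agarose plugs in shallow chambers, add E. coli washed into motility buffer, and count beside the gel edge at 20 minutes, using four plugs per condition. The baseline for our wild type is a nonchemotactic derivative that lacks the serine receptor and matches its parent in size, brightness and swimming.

People often ask about growth on serine, but 20 minutes in motility buffer allows very little. What made me pause was an unresponsive reference added around a gel that's already in place. Loading probably leaves a still, cell-free layer against such a surface. A reference that can't cross it in time is missing from the nearest bands, making the test strain look more attracted than it is.

This happens with non-swimmers, which would need nearly two hours to diffuse across, say, 50 µm. Your derivative is nonchemotactic towards serine only because it can't sense it. It swims like its parent and would cover that distance in seconds, so both strains have equal access long before you count.

Yes, run it as written, and calculate enrichment against the derivative.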